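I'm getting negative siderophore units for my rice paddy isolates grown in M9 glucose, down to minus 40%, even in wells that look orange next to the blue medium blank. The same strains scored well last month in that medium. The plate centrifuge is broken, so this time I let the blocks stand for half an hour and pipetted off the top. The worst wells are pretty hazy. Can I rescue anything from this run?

You can probably rescue a qualitative result, and proper numbers if you still have the blocks. Carried-over cells are almost certainly scattering light at 630 nm, pushing readings above the blank even where the dye has turned orange.

- If any culture remains, spin it in microfuge tubes at about 12,000 g for 5 minutes, or pass it through a 0.22 µm filter, and repeat the assay. This is the best option, though blocks left warm may have drifted since harvest.
- If you only have the assay plate, photograph it, spin the well contents in tubes and read equal volumes in a fresh plate. Treat the blanks identically. These values will be approximate because colour keeps developing and cells can take dye into the pellet.
- If you can't spin anything, reread at 630 and 800 nm and subtract the latter from the former for every well, including blanks. This undercorrects for scatter, so use it only for rough ranking.

If only the original readings survive, record the wells you saw turn orange as provisional positives and the remainder as undetermined. Don't set the negatives to zero or compare them with last month's values.

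Until the centrifuge is fixed, use tubes or a filter plate on a vacuum manifold, since bacteria barely settle in half an hour.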